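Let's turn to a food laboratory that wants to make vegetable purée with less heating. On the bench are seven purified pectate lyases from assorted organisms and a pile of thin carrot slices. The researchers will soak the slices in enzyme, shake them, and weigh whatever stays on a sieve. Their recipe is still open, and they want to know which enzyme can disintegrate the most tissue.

Most of you would start by making one buffer for all seven. But pH can practically switch these enzymes off, so you would partly be ranking their liking for your buffer. Instead, first follow each enzyme's cleavage of polygalacturonate at 235 nanometers, from about pH 4 to 10. Dialyze each at its optimum, without phosphate, and match protein and calcium. Then subtract the weight lost in that enzyme's dialysate alone, because buffer can affect tissue too. We're extrapolating from scant leaf evidence, so run a common buffer as well and see whether the order changes.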